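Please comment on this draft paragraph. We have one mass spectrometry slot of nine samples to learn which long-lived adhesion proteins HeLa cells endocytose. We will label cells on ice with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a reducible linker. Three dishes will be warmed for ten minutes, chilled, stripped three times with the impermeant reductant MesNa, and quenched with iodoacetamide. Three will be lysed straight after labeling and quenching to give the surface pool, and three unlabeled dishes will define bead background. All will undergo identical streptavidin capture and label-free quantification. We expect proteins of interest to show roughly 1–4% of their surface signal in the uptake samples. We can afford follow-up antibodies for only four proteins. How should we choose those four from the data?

My instinct is to rank by uptake divided by surface signal, so I should work out what goes into that ratio. If a protein has 100 units of surface label, I expect one to four inside after ten minutes. A good MesNa strip might remove 95 to 99 percent of the outside label, leaving one to five. The residue could be as large as the signal, though labs report mixed results, with some seeing almost none.

If that residue were a uniform fraction, the ranking would survive. But I doubt it is uniform for adhesion proteins, which sit under cells and within junctions, where reduction may be less complete. A protein that never enters but strips at 95 percent would score five, beating one with two percent uptake and 99 percent stripping, which scores three. Repeated stripping replenishes the reductant without guaranteeing that sheltered linkers react.

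Can the planned controls separate those cases? Unlabeled dishes have no biotin to leave behind, and surface dishes are never stripped. Neither helps, and resistant label could replicate beautifully. I could spend all four antibodies on proteins that are merely hard to strip.

Recycling may lower the signal within ten minutes, but it will not invent uptake. Degradation should be slight for long-lived proteins, and iodoacetamide deals with reductant carried into lysis. None of those changes my plan.

What I need is labeled cells kept cold and then stripped, and three samples must make room for them. The surface samples provide my denominator. The unlabeled ones are expendable, because cold stripped samples contain the same bead binders and naturally biotinylated proteins as well as the residue. I lose the ability to tell those backgrounds apart, but I only need their sum.

I am confident the paragraph should change before the slot is used. I would replace the unlabeled dishes with three labeled, never warmed, identically stripped dishes. Among adhesion proteins well quantified in the surface pool, I would then choose the four with the highest lower confidence bounds on warmed minus cold signal, divided by surface signal, buying fewer antibodies if fewer clear zero.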